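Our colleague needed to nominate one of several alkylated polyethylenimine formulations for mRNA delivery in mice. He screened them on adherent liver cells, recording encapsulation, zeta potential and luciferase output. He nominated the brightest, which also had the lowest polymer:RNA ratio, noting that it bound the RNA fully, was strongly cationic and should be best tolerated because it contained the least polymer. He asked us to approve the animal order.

The order should wait for particle sizes and viability. Low ratios can aggregate even with complete binding and charge above +40 mV. His favorite may be bright because clumps sink onto cultured cells, which can also make it the most toxic, and that gain may not transfer to mice. He should size every formulation after its actual complexation time. Any micron-sized one should be remade at pH 5.4 at identical composition, with buffer-only and polymer-only controls. Shrinkage with better survival would implicate aggregation. He should then nominate from the dispersed, tolerated candidates.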